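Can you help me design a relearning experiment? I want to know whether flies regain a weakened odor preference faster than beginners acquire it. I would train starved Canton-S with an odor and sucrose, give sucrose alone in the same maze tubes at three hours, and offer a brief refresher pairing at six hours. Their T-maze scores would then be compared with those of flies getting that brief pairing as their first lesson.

Your comparison needs a preference that has really fallen, and this schedule won't supply one. Hungry Canton-S retain learned approach after sucrose in maze tubes. They lose some or all of it after sucrose in a housing-type agar vial. As planned, an intact preference could pass for rapid relearning.

At three hours, tip the flies into 25 ml vials with 3 ml of 1% agar and a lining of dried sucrose paper. Allow five minutes, then return them to sugar-free agar. Introduce no odor, as a novel one prevents the weakening. Run trained controls on plain paper, and give the beginners the same sucrose meal so that feeding is comparable.

At six hours, test separate groups without the refresher to establish each starting score. Use rewarded-odor flies minus the others, over the total, averaging two oppositely trained groups for each of about ten replicates.

The drop is often partial, so final scores alone would still flatter the experienced flies. Once the sucrose group starts below its plain-paper control, run the refresher and compare each group's gain over its own baseline.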